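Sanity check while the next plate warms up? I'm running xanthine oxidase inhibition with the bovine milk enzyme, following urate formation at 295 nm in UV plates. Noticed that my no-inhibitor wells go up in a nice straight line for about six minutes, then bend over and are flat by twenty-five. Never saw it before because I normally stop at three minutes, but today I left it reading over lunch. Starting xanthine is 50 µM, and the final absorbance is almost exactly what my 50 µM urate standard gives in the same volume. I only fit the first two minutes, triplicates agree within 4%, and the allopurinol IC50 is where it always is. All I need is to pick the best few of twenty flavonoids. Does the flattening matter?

No, the flattening doesn't matter for your screen. The enzyme has simply used up the xanthine. Each xanthine gives one urate, so a plateau matching your 50 µM urate standard is just what complete conversion should look like.

Your two-minute fit sits comfortably inside the six-minute straight stretch, and inhibited wells use their substrate more slowly still. With triplicates within 4% and allopurinol giving its usual IC50, you have what you need to rank the flavonoids.

Run the next plate as planned, stop at three minutes as usual, and pick your best few from the initial slopes.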